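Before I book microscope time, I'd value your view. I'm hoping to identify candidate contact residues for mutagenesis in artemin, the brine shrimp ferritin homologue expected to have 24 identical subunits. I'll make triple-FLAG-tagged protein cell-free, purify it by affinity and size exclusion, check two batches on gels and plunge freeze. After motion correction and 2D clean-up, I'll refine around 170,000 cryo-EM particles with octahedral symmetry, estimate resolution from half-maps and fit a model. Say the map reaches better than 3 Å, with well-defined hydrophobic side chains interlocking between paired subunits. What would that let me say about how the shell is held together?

The interpretation rests on those side chains being real, so my first thought is whether imposing octahedral symmetry could manufacture the interface. Any map refined that way will look octahedral, and half-map agreement alone won't validate the choice, because both halves share it. But if the particles really had a different arrangement, you would be averaging unrelated parts of the protein together. That gives smeared or broken density. It would not give a continuous chain at better than 3 Å with side chains that fit artemin's sequence. Octahedral symmetry is also just what a 24-subunit ferritin shell should have. Averaging could blur flexible termini or an occasional odd subunit, but the contacts you describe are well ordered, so I'm comfortable with it.

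That leaves you able to read the interface directly. You can identify which residues pack across the twofold axis, measure their contact distances and calculate the surface they bury. Tightly interlocking hydrophobic residues are good evidence of a stabilizing contact, and the mutants will tell you how much each contributes.

So yes, book the time. With that map you could say that artemin forms a ferritin-like, 24-subunit shell whose paired subunits are joined by hydrophobic packing, with those dimers meeting around the threefold and fourfold axes. The residues most deeply buried between partners would be your first candidates for substitution with alanine or a charged residue.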